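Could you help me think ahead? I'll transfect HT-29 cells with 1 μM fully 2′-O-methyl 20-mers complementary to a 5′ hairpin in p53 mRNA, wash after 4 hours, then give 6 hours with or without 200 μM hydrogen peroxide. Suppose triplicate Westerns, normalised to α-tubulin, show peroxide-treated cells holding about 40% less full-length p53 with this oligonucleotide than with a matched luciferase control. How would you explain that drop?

Our band reports accumulated p53, so it reflects both synthesis and degradation. A fully 2′-O-methyl oligonucleotide cannot recruit RNase H, but it can bind tightly enough to open a hairpin and obstruct ribosomes or initiation factors.

Could transfection stress or peroxide toxicity give the same drop? The luciferase control shares the chemistry, dose and peroxide, so those effects should largely cancel. Sequence-specific toxicity remains possible, but a loading artefact would need tubulin to rise about 1.7-fold relative to total protein, which is unlikely.

We should also ask whether there is enough time, since HT-29 carries relatively stable R273H mutant p53. Losing 40% of a steady pool in ten hours requires a half-life below roughly 14 hours even with complete inhibition. That implies a substantial block, but is plausible, especially if control cells keep accumulating p53 under stress.

Our likeliest explanation is therefore reduced translation of full-length p53, because the oligonucleotide sterically blocks or remodels the 5′ region needed for initiation. Unchanged mRNA and reduced pulse labelling of p53 would confirm that. We would call the effect stress-specific only if it is smaller without peroxide, and the drop alone does not establish an internal ribosome entry mechanism.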